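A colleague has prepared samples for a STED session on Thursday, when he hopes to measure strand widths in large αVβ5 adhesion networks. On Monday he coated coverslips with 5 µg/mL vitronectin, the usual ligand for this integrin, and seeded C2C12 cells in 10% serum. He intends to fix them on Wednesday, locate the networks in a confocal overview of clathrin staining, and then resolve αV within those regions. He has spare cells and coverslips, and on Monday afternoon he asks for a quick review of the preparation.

He should seed a second set today on fibrillar collagen I. Two days on vitronectin will probably give mainly focal adhesions, since large networks need about ten days there. Collagen fibrils yield them in one to three days, and sharper optics cannot make up for structures that have not formed.

On ice, he should combine eight volumes of rat-tail collagen I (3–4 mg/mL), one of 10× DMEM and one of 10× reconstitution buffer, giving 26 mM bicarbonate, 20 mM HEPES and pH 7.4. After centrifugation (9,000 g, 3 minutes, 4 °C), he spreads it very thinly on cold coverslips. These rest on ice for 5 minutes, set for 30 minutes at 37 °C in 5% CO₂, and stay wet until seeding.

The overview also needs changing. Most network area lacks clathrin, so he would be selecting scattered plaques. He should look for connected structures containing αV and stonin1 without paxillin.

Collagen's timing advantage has not been quantified, so he should inspect both sets on Wednesday before committing the STED time.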